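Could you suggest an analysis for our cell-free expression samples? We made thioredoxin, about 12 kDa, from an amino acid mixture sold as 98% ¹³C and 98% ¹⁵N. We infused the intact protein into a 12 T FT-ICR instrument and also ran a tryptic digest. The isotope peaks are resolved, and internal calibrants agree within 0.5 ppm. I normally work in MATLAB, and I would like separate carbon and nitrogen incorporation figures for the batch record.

Most people would first type the new abundances into isotopicdist. Near full enrichment, that can put peaks over 5 ppm off for peptides and over 15 ppm off for proteins, far worse than your instrument. Its Fourier defaults, designed for natural abundance, are the likely cause. The evidence is thin, so run the checks below, and do not rely on a fixed offset or a wider window.

1. Generate the patterns with a direct centroid calculator such as emass or js-emass. This choice matters most.

2. Take the unlabeled monoisotopic mass and add 1.0033548 Da for each carbon and 0.9970349 Da for each nitrogen. A simulation at 100% must agree well within 1 ppm. At 98%, confirm that the simulated mean mass equals the sum of the abundance-weighted atomic masses.

3. Overlay the measured peaks. With calibrants as good as yours, a gap of many ppm points first to the simulation.

4. Search a grid of both enrichments, refining to steps of 0.1 percentage point. Scale each pattern to a maximum of 100, pair peaks within 1 ppm, and give unmatched simulated peaks an observed intensity of zero. Minimize RMSE = √mean[(simulated − observed)²].

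5. Keep that tolerance tight. More carbon label can compensate for less nitrogen label in the envelope, and the main distinction is a 6.3 mDa difference between their shifts. At 2–5 ppm, many wrong pairs will fit.

6. Plot the RMSE surface and look for a compact well below about 10, away from the grid edges. In the digest, favor large, intense peptides, since weak signals can converge falsely and small peptides say little about nitrogen.

The fit assumes uniform labeling. If your envelope is wider than every simulation or carries an extra low-mass tail, suspect mixed enrichment levels and enter a range in the batch record.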